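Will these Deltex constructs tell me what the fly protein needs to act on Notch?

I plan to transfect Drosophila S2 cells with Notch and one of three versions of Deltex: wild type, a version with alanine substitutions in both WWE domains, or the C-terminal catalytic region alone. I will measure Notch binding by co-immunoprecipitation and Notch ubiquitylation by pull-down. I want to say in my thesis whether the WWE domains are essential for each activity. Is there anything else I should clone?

Clone Deltex with just the WWE domains removed, keeping everything between them and the catalytic region. Your alanine mutant leaves altered domains attached, and your short fragment discards much else, so neither failure would settle the question.

Human DTX2 shows the danger. Overexpressed in HEK293T cells, its WWE point mutant does not induce monoubiquitylation of a tankyrase fragment, and its bare core does not bind. Yet DTX2 without the WWE domains both binds and modifies that fragment. Fly Deltex may behave differently, so test it directly.

Transfect wild type, point mutant, deletion and empty vector at three doses. Blot soluble Deltex and compare samples containing equal amounts, subtracting the empty-vector signal separately for binding and ubiquitylation.

An active deletion at matched levels means the remainder suffices in that assay, although intact Deltex may still use its WWE domains. If it fails or works only in excess, do not call them dispensable, and check its folding before calling them essential. Make the deletion now and run it with your first transfection.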